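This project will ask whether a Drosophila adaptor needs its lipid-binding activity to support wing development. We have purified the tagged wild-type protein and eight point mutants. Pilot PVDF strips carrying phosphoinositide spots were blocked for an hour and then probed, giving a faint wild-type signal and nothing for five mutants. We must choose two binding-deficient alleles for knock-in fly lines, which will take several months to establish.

Before selecting any allele, we will repeat the strips with blocking and binding in a single step. Each dried, unblocked strip will go directly into fresh 3% BSA in PBS with 0.1% Tween 20, already containing 2 µg/mL protein, for 1.5 hours at room temperature. Washing and antibody detection will follow.

The pilot blanks will not count as loss of binding. Blocking beforehand can weaken or erase real signals, perhaps by covering lipid head groups. A mutant that still binds could then look inactive, and normal wings in that line would wrongly suggest that lipid binding is dispensable.

Every run will include tenfold lipid dilutions from 10 to 0.01 mg/mL, solvent, a nonbinding lipid, an unrelated protein with the same tag and a known binding pair. Support for the combined step covers few proteins, so we will also run pre-blocked duplicates with matched protein incubation times, imaged together without saturation.

A mutant will advance only if it stays negative beside a clear wild-type signal and liposome sedimentation confirms the defect.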